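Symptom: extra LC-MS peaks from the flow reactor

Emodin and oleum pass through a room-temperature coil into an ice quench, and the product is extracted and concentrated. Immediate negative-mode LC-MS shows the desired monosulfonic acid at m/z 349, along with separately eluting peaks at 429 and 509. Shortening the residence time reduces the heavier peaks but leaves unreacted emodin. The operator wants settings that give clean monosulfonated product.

Cause: The heavier peaks are di- and trisulfonated emodin, seen before the crude has finished changing. Away from excess sulfur trioxide, sulfonation runs backward. About three hours in acetonitrile/hexane at room temperature removes all the extra groups, with no resistant disulfonic acid left over. The coil therefore does not have to be selective, and shortening the residence time only sacrifices conversion.

Remedy: Choose a residence time that consumes the emodin. Quench, extract with ethyl acetate, dry and evaporate, then stir the pooled crude in acetonitrile/hexane. Skip base washes and exhaustive drying, since traces of acid and water may be needed. Analyze at the start and after one and three hours, covering both liquid phases and any precipitate. Purify when the 429 and 509 peaks have gone.

Verification: Use an internal standard and a calibrated response to confirm that the 349 peak grows, because these compounds ionize differently. Rising emodin at m/z 269 means the hold has gone too far. The effect of acid carryover has not been established, so repeat the time course whenever the workup changes.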